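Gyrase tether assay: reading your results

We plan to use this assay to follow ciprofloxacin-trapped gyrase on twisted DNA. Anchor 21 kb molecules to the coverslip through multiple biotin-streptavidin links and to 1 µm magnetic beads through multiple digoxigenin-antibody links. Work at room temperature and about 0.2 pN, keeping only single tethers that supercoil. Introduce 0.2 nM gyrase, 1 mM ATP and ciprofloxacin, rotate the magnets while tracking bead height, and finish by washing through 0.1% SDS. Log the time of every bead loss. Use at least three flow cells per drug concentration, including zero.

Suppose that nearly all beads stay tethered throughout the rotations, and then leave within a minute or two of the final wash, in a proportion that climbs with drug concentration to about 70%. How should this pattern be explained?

The natural explanation is that ciprofloxacin traps gyrase on DNA that it has cut, and SDS reveals the hidden break. In the trapped complex, each GyrA subunit is covalently attached to one 5′ end, and contacts between the subunits bridge the gap. The tether therefore survives rotation at 0.2 pN. Once SDS unfolds the enzyme, nothing joins the two halves of a doubly cut molecule, and the bead leaves.

Could the detergent simply be releasing the anchors? They are proteins too, and the antibody is the more vulnerable. However, each end is held by multiple links, the exposure is brief and at room temperature, and every flow cell receives the same wash. Ciprofloxacin has no plausible way to weaken either attachment, so anchor failure would give similar losses at every concentration. It cannot explain a climb to 70%, and whatever it contributes is already measured in the zero-drug cells.

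The drug-dependent loss therefore reflects trapped cleavage complexes that hold the DNA together until they are denatured. Subtract the zero-drug fraction and divide by the fraction surviving at zero drug to estimate the share of tethers carrying at least one drug-induced double-strand cleavage complex. The remaining beads had no complex, had resealed, or were cut on only one strand. The delay of a minute or two mainly reflects detergent arrival and unfolding.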